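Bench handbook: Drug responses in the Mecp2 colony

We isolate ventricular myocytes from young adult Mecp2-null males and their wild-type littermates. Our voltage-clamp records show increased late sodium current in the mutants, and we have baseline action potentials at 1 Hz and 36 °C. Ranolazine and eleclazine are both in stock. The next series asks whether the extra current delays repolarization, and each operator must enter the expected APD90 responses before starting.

An APD90 response arises from every current a drug touches, so sodium block alone cannot predict it. Mice have little IKr, but ranolazine may have further targets.

1. Enter prolongation for 30 µM ranolazine and shortening for 10 µM eleclazine. Pilot both, because evidence is limited and the prolongation is unexplained.
2. Base the test on eleclazine, which is more selective. Treat littermates too, because healthy cells also shorten.
3. Verify block, since APD90 cannot establish it. Step from −120 to −20 mV for one second every ten seconds. Subtract the current remaining after replacing sodium with N-methyl-D-glucamine, integrate over 350–800 ms, and divide by capacitance.
4. Record action potentials at matching concentrations. Calculate 100 × (drug APD90 − baseline APD90)/baseline APD90, so each cell is its own reference.
5. Measure APD90 − APD25, because only late repolarization may change.
6. Run time-matched vehicle to exclude drift. If both drugs block the current but move APD90 oppositely, suspect ranolazine's other targets before dismissing late current.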